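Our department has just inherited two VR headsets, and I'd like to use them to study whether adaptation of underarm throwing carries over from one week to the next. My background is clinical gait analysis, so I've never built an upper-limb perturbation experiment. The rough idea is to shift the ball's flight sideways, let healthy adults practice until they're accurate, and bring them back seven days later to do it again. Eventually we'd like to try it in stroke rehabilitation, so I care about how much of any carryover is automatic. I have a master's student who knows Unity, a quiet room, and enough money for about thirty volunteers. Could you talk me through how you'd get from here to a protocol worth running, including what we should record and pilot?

I'd run one group through two closely matched sessions seven days apart, measuring retention (the bias present before any new practice) separately from savings (faster relearning). Expect savings to be largely strategic, and any automatic carryover to be small.

Start by making ordinary throwing feel right. Have people throw at a target about 2.5 m away, releasing a trigger with the controller strapped on. Estimate release velocity over several frames, then rotate it about the vertical axis by 20°, counterbalancing left and right across people. Score the unrotated launch direction.

Each session could have 30 familiarization throws on the first day only, 10 throws without feedback, 40 baseline throws, 120 perturbed throws and 15 final throws without feedback. However, omit the normal-feedback baseline on day seven, because it would wash out the memory you want. Fix the amount of practice rather than training to criterion, so exposure is equal.

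To estimate the automatic part, use the opening and final no-feedback blocks as probes: hide the ball at release and say, "Drop any strategy and throw straight at the target." Rehearse these in baseline, and keep the pause before the final block short and fixed. Make the opening day-seven probes, relative to day-one baseline probes, your primary outcome. For savings, compare the first 20 perturbed throws across days, allowing for starting bias.

To split up that savings, have people mark their aim before every perturbed throw, and subtract it from launch direction. Reporting can encourage aiming, so do it identically on both days. Avoid scattering probes through practice: people recall their strategy quickly on day seven, and any they fail to drop looks like automatic savings. These methods come from reaching, so check in piloting that the late estimate roughly agrees with the final probes.

Record raw controller and head poses, timestamps, release position and velocity, landing point, tracking losses, aiming reports, fatigue and sickness. Keep each person on the same headset and floor mark.

Spend six volunteers on piloting, leaving 24, which detects a within-person effect of about d = 0.6. Check that tracking survives the backswing, baseline scatter is well below 20°, and probes show an aftereffect. If they don't, introduce the rotation gradually, or shift the whole visual scene like prisms, which tends to give clearer aftereffects. Bring at least two pilots back after a week. With stroke in mind, consider seated throwing and a release that doesn't need finger dexterity.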